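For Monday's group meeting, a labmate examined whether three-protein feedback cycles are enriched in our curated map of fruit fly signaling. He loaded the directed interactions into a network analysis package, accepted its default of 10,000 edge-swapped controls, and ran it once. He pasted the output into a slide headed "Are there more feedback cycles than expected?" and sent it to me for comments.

I replied that the cycle is at most a candidate motif until the result repeats. Swapped controls descend from one another, and their similarity can make an ordinary count look extreme in one run and unremarkable in the next.

I asked for four or more runs under fresh seeds, keeping each control's counts. Their histograms, averages, standard deviations and conclusions belong together on the slide. If these diverge, he should increase the initial swaps and those separating samples. If that does not help, the slide should say significance is unresolved. Nobody knows how many networks are affected, so rerunning is how he checks ours.

His heading also asks about numbers, whereas the package may test concentration: cycles divided by all connected trios. Swapping changes that divisor, sometimes enough to flip the answer. He should lead with counts and label concentration separately.

Finally, he should show fold enrichment, settings and each run's p = (b + 1)/(N + 1), where b of N controls have at least as many cycles, with Bonferroni correction for all patterns examined.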